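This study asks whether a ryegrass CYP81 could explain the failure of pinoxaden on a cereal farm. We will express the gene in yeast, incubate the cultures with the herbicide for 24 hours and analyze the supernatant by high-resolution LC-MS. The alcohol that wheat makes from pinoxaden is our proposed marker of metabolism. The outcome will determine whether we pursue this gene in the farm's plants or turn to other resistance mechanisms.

The primary endpoint will be the de-esterified carboxylic acid ([M+H]+ 347.160), with the alcohol (333.181) measured alongside it. Wheat and Echinochloa CYP81s active on pinoxaden yield acid without detectable alcohol in day-old yeast medium, and we expect the ryegrass enzyme, if active, to behave similarly. An alcohol marker alone could therefore wrongly clear the gene. Either product, verified by fragmentation and exceeding empty-vector background, will justify follow-up in plants. Since live cells and microsomes each overlook some activities, we will drop this candidate only if both assays lack both products.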